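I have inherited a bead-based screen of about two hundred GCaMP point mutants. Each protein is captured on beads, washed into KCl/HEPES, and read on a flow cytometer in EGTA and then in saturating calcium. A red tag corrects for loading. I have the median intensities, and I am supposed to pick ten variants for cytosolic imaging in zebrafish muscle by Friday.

My first instinct is to sort by saturated over calcium-free signal. But these washed beads see no magnesium, and muscle cytosol has around a millimolar free. That could brighten the calcium-free state severalfold and leave the top unchanged. Single mutations can greatly alter the effect, and the red tag only corrects protein amount. I could be throwing away our best sensor.

So I need to rerun the whole panel, since retesting only the winners cannot recover a missed variant. I will read both endpoints with and without 1 mM free Mg²⁺, allowing for chelation and matching cytosolic pH, then sort by the loading-corrected ratio R with magnesium.

For the leaders, I will check 0.5–2 mM, compare saturated brightness, and measure kinetics, Kd and Hill coefficient n in magnesium. Resting calcium c gives θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ follows as R/[1 + (R − 1)θ] − 1.

I am extrapolating from few sensors, so the finalists still need comparing in muscle with stimulation and ionomycin.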